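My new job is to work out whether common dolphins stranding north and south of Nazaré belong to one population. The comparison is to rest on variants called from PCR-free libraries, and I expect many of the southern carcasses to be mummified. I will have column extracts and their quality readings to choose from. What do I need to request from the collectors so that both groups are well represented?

I could lose southern animals to the integrity cutoff. Skin would give me more and purer DNA, but frozen muscle from mummified carcasses is less fragmented, perhaps partly through milder extraction. Since labs disagree on this, I'll first run both tissues from a few carcasses through equal digestions, a gel and a long cetacean-specific PCR. Concentration won't tell me length, so I'll size every extract. I'm requesting lots of muscle at −20 °C, plus fallback skin in 96% ethanol, and will use muscle unless skin gives better long amplification.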